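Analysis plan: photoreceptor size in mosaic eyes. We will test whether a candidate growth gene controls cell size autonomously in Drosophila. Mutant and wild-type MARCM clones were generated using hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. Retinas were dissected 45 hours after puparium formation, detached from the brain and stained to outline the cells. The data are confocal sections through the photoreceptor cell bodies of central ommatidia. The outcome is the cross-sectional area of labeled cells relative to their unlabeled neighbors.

GFP-positive photoreceptors will be accepted as clonal. This genotype needs extra care when axons are scored in larval eye-brain preparations, because Bolwig's nerve is labeled despite Gal80 and resembles a clonal projection. Our images contain only ommatidia from isolated pupal retinas, so that nerve cannot enter the measurements and no exclusion is required. An observer blind to genotype will divide each labeled cell's area by that of the nearest unlabeled photoreceptor of the same subtype. Ratios will be averaged per animal and compared between mutant and wild-type clones.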